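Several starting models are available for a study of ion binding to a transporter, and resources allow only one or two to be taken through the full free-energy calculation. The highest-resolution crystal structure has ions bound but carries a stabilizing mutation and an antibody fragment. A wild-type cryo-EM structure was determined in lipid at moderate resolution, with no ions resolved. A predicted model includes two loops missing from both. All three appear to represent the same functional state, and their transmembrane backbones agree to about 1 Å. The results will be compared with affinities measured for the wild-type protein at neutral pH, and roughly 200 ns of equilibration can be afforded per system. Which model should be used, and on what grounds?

I would use the wild-type cryo-EM structure, with the ions and their coordinating geometry transferred from the crystal structure. It matches the protein whose affinities were measured and was determined in lipid without an antibody. However, with backbones agreeing to 1 Å, the decision really rests on the binding-site side chains, which 200 ns cannot be relied on to correct.

Superpose the structures on the binding residues and inspect the map there. Missing ions are unremarkable at moderate resolution, but check whether the sample contained enough to occupy the sites. If the local backbone matches, copy in the ions and ordered waters and adopt the crystal rotamers. Empty sites may prefer other rotamers, even in residues that coordinate only through their backbone, so follow these torsions during the free-energy runs. If one flips only rarely, treat its rotamers separately and weight them using its torsional free-energy profile at a fixed occupancy.

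If the cryo-EM sites are rearranged or poorly defined, use the crystal structure instead, with the antibody removed and the mutation reverted. That is also an excellent starting point whenever both modifications are far from the sites and the construct binds normally. It is my choice for the second calculation, since agreement within about 1 kcal/mol would show that the result depends little on the starting model.

The predicted model does not merit a full calculation, because its site geometry has no independent experimental support. Use it to supply the two loops, provided they are predicted confidently and join without clashes. Long, uncertain loops far from the sites can be left out and the ends capped.

Assign protonation for neutral pH with the ions present, and keep it identical between systems, since one wrongly charged carboxylate can outweigh the choice of structure. Release protein restraints over 20 to 50 ns, freeing the ion coordination last, and leave the remainder unrestrained. Proceed only if coordination distances and site hydration are stable. Finally, use ion parameters checked against both hydration and carboxylate or carbonyl interactions, and include restraint, standard-state and net-charge corrections before comparing with experiment.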